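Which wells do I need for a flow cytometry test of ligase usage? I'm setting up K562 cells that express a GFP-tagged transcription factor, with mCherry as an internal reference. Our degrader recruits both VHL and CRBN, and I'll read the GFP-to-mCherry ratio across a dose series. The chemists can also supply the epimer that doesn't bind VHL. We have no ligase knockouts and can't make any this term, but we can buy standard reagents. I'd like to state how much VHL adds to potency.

Most people would run degrader against epimer and credit the gap to VHL. That assumes the two molecules work equally well through CRBN. For the dual-ligase degrader AB3067 in HEK293 cells, they don't: the epimer beats the parent at degrading BRD4, even though VHL deletion costs the parent tens of times in potency. A similar mismatch in your pair would hide VHL's contribution, and mCherry normalization wouldn't correct it.

Keep your degrader fixed and take away the ligase. Matched VHL knockouts are the best way, and they also show whether the epimer is a fair comparator, which requires the two compounds' curves to overlay there.

Since you have none, pretreat with 20 µM VH298, which occupies VHL, or with vehicle. Then titrate your degrader threefold from 5 pM to 3 µM, sampling over 24 hours. This recipe comes from related degraders and isn't established as equivalent to deletion, so include a VHL-only degrader and confirm that VH298 stops it from removing its target.

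Once that blockade holds, divide your half-maximal concentration with VH298 by the vehicle value, and report it as the shift under VHL blockade.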